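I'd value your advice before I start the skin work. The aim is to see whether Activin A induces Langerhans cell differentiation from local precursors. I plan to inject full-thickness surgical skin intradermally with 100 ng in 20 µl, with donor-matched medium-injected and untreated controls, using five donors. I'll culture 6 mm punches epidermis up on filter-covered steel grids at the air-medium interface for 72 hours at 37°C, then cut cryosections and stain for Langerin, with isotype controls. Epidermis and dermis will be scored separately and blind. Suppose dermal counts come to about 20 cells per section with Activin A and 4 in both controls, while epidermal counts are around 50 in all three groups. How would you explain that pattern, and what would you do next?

My first thought is that the epidermis is a ready source of Langerin-positive cells, and Langerhans cells do migrate out of cultured skin. Could they account for the dermal increase? The excess is about 16 cells per section. Drawing those from an epidermal pool of 50 should lower it to about 34 relative to the controls, and further if some migrants continued into the medium. Yet the epidermal counts are the same in all three groups. Migration caused by culture or injection is already represented in the controls, which have only 4 dermal cells. Extra migration would need almost exact replacement of the lost epidermal cells within three days, so I think it an unlikely main explanation.

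A subtler possibility is that Activin A holds normally departing cells in the dermis, or makes the few already there divide. Division would require more than two doublings in 72 hours, which is a lot for these cells. Retention is harder to exclude, but it requires Activin to trap a substantial stream of migrants. Induction of Langerin is the simpler explanation, since Activin signals through SMAD2/3, as does TGF-β, an established driver of Langerhans cell differentiation. The explant also has no circulation to supply new cells.

I would therefore read the fivefold increase as Activin A inducing Langerin-positive cells from resident dermal precursors, which supports your hypothesis, and I would go ahead with the design. Next, I would remove the epidermis before treatment and compare Activin A with medium in dermis alone, where a persisting increase would confirm the source. Because some dermal dendritic cells can express Langerin, I would also co-stain for CD1a, E-cadherin and EpCAM, and look for Birbeck granules, to establish how fully the cells have become Langerhans cells. Sorted dermal CD14-positive and CD1c-positive cells could then be tested to identify the precursor.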